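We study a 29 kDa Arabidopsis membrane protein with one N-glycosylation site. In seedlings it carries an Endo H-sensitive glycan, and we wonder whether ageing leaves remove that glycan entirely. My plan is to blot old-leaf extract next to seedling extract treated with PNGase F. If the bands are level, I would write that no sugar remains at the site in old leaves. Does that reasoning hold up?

Not yet, because level bands cannot exclude a remaining sugar unless your gel can resolve one.

Your seedlings supply the test material. Digest one portion to completion with Endo H, which leaves a single GlcNAc, and another with PNGase F, which removes the whole glycan. Add nonionic detergent before PNGase F, since SDS inhibits it. Match the final buffers and stop both reactions. Then load untreated extract, each digest and a mixture of the digests side by side, in duplicate. The mixture is the deciding lane, because a reproducible doublet shows that the products separate.

Limited evidence from a fly membrane protein, rhodopsin Rh1, shows that the Endo H product can run slightly higher. Your plant protein may or may not do so. The sugar is probably responsible, but PNGase F also turns asparagine into charged aspartate.

Given a doublet, an old-leaf band that matches the PNGase F product and shifts with neither enzyme is consistent with having no N-glycan. Given one band, the match settles nothing. Get mass spectrometry before writing that no sugar remains.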